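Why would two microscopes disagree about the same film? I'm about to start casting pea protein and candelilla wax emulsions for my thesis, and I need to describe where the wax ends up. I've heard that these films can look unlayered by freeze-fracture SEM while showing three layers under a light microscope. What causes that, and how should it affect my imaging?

The disagreement is real, but its cause isn't settled. SEM mainly shows relief, so zones of different composition may look continuous. It's also possible that the optical procedure contributes bands, for instance at cut edges. As for the film, some wax probably moves toward the air side during drying. The bottom layer might be rich in wax, or might be settled protein with some wax in it.

The methods differ in dye, preparation, optics and magnification, so follow the entire optical procedure before changing any part. Stain the wax with Sudan Red III before emulsifying, and cast a lipid-free film too. Mark the air sides, section both alike and view them by differential interference contrast at 200×. Then switch to bright field. Where the section is evenly thick, a band redder than the core suggests extra wax. One that is no redder, particularly if the control shares it, points to protein or an edge effect.

Finally, compare both films by surface SEM, at 1000× above and 2500× below. Reserve "dispersed" for an evenly stained film with neither face coated.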